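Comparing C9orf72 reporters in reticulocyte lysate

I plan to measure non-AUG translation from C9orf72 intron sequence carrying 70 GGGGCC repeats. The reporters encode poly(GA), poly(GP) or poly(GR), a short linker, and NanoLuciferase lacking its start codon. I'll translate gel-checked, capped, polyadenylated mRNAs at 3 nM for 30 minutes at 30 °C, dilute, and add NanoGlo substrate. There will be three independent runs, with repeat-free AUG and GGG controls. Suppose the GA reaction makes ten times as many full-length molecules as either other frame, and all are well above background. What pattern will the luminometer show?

The GA reporter should give roughly ten times as much light as either GP or GR, with those two similar to each other and clearly above the GGG control. The repeat-free AUG control will probably be much brighter than all three, because it initiates efficiently.

NanoLuciferase lies at the C-terminal end of each fusion, so a ribosome has to pass through the repeat and complete the enzyme before that product can emit light. Chains that stall or terminate within the repeat remain dark. Removing the luciferase start codon suppresses independent initiation there, and the GGG control estimates what remains. With excess substrate and diluted samples within the instrument's linear range, light is proportional to the number of active enzyme molecules.

The assumption worth weighing is that the three fusions are about equally bright per molecule, since poly(GA) can aggregate and poly(GR) is highly charged. To erase your difference, the GA tail would have to cost the enzyme about 90% of its activity relative to the others. That is unlikely here. NanoLuciferase is a compact, stable domain that generally tolerates N-terminal fusions, a linker separates it from the repeat, and 30 minutes at roughly nanomolar or lower product concentrations gives little opportunity for aggregation. Modest differences in brightness could move the ratio somewhat away from ten, but you should see GA well ahead of both other frames in all three runs.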